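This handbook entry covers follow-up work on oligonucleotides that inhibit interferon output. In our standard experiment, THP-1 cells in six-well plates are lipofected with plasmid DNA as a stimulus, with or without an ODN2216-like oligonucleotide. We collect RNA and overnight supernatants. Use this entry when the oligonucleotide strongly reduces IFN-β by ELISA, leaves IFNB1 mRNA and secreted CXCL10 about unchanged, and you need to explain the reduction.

A quick report of "interferon-specific inhibition in healthy cells" could miss a global translational shutdown. CXCL10 can escape such a shutdown even as viability falls.

1. Include untreated cells, and compare stimulus plus oligonucleotide with stimulus plus an equal mass of a control carrying thymines in place of the terminal guanines. This matches the DNA load. Measure viability, and test several batches, since some also lower interferon mRNA and CXCL10.

2. Profile polysomes, because this is the decisive experiment. About eight hours after transfection, add 100 µg/ml cycloheximide to hold ribosomes in place. Separate cytosolic lysate on a 10–50% sucrose gradient and record absorbance at 254 nm. Polysome loss indicates global shutdown.

3. Collect about four fractions. Add equal foreign RNA to each before extraction and RT-qPCR to correct for recovery. For each transcript, divide each fraction's 2^(Ct_spike − Ct_target) by the sum across fractions. IFNB1 moving lighter while CXCL10 moves heavier indicates escape. Follow endogenous transcripts, because reporters with CXCL10 untranslated regions can miss it.

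4. If gradients are unavailable, pulse with 1 µg/ml puromycin for ten minutes at about six hours. Immunoblot for puromycin against total protein staining. This measures only global synthesis.

5. Check competing explanations. Measure lysate interferon for retention, with brefeldin A as a positive control. Complex the two nucleic acids separately to test delivery. Add cycloheximide at several times during stimulation, since similar falls in both cytokines argue against CXCL10 simply being made earlier.

6. Measure mRNA and puromycin incorporation in every rescue. Caspase inhibition can restore secretion by raising IFNB1 mRNA while translation stays impaired. Unchanged eIF2α and S6 phosphorylation does not exclude shutdown either.

7. If translation is normal, investigate secretion, stability and assay interference. Otherwise, report shutdown without assigning a mechanism, because the sensor and the causal relationship to cell death are unknown.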